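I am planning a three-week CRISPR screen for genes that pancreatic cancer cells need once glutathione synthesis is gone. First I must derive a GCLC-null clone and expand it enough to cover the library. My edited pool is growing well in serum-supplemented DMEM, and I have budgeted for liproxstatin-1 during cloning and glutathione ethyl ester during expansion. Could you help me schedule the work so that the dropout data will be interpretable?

Your screen depends on a medium that sustains true knockouts for weeks, so settle that first. Liproxstatin-1 is unlikely to do it, because it blocks ferroptosis and these cells chiefly undergo apoptosis. The ester is unproven for cloning and may not replenish glutathione at all. You could end up screening a clone that retained GCLC, or losing guides through general cell death.

Begin by deriving clones in 3 mM reduced glutathione, dissolved fresh, plus 100 µM β-mercaptoethanol. Save the stragglers and establish their genotype by sequencing and western blot.

Next, validate the medium, since not every lab sees the same behavior. Check colony formation at 10 and 17 days, because glutathione alone passes short growth tests while failing at cloning. Also withdraw the supplements for 96 hours, and add ferroptosis protection if BODIPY C11 oxidation increases and 10 µM vitamin E rescues.

Finally, expand and screen with both supplements, treating parental controls identically. Intracellular glutathione should stay low, but interpret your hits as dependencies in thiol-supplemented medium.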